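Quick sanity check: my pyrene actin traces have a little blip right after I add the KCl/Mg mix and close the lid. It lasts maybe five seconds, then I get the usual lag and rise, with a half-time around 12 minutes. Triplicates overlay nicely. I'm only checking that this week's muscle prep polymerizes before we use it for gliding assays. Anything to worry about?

No, that sounds like a healthy prep. A five-second blip at that point is the ordinary disturbance from adding the salt, mixing and closing the lid. A lag followed by a rise, with overlapping triplicates, is what you want, and a 12-minute half-time is reasonable for spontaneous assembly at a few micromolar actin. Ignore those first few seconds and keep the salt addition as time zero.

Go ahead and polymerize the actin for your gliding assays, stabilize it with roughly equimolar fluorescent phalloidin, and keep it dark on ice. Use a cut or wide-bore tip when diluting so the filaments stay long.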